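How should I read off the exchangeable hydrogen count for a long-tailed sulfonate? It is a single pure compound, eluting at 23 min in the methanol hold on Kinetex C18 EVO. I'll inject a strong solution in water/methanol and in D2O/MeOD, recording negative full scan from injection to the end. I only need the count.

Changing solvent can disturb retention during isocratic elution far more than during a gradient, for reasons still unknown. In D2O/MeOD, a surfactant like yours may well appear up to about 10 min early. That causes trouble when a timed window misses the peak, or when it is paired with the wrong compound. You are recording everything and injecting one substance, so its arrival time cannot change your answer.

Just take the spectrum of the compound's peak in each run and subtract the monoisotopic masses. Divide the difference by 1.00628 and add one. An unchanged mass means one exchangeable hydrogen, and a gain of 1.006 means two.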